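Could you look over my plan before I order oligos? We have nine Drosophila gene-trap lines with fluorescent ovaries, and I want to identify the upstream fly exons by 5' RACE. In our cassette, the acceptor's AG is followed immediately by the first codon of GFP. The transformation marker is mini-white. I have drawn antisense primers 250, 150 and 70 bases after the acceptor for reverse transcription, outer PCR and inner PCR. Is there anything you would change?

Order them as drawn. Choosing primers by their distance from the designed acceptor causes trouble when they land in a long linker or internal ribosome entry site, which splicing to a later, cryptic acceptor can remove while sparing fluorescence. Your acceptor directly abuts GFP, so there is no intervening region to lose, and any transcript that makes GFP contains your three sites. Reverse transcribe, run the nested PCRs, sequence the products and map the portion preceding GFP to the fly genome. Confirm each insertion by flanking genomic PCR as usual.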